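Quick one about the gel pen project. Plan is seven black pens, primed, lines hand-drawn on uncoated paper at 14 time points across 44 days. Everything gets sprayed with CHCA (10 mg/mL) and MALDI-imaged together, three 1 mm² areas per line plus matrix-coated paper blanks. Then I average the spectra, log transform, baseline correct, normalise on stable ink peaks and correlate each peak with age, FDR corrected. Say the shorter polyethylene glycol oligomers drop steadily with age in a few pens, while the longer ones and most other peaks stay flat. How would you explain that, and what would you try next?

My first thought was whether older ink simply gives less signal. But a general loss would pull down the long oligomers and other peaks too, and normalising on stable ink peaks would largely cancel it. Yours stay flat, and everything was sprayed and measured together, so the decline is selective.

Chain length is the clue. Shorter PEG oligomers are more volatile and more mobile, so they can evaporate or wick into the paper, away from the surface that MALDI samples. Oxidative chain cleavage fits less well, since it should also consume long chains and generate shorter fragments. Seeing this in only a few pens is reasonable because formulations differ.

The likeliest explanation is preferential loss of short PEG from the ink surface as it ages. Next, plot a short-to-long oligomer ratio against age for each affected pen, and test it on new lines with their ages blinded. To separate evaporation from migration, compare ageing on paper and foil, both open and sealed, and image across the line edges for spreading PEG.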